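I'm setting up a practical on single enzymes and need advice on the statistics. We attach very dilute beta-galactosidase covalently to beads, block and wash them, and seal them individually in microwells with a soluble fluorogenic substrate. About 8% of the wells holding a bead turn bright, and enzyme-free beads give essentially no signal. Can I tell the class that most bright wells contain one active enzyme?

Yes, ordinary Poisson counting works here. Positive beads can mislead in force experiments, where pulling may strip off adsorbed protein after one binding event. Those experiments call for mock coupling controls and repeated binding. Your substrate is dissolved, so nothing tugs on the enzyme, and even an adsorbed copy is a real occupant of its sealed well.

Count every bright well containing a bead. With f = 0.08, the mean loading is λ = −ln(1 − f), about 0.083. The share of positives holding exactly one active enzyme is λexp(−λ)/f, roughly 96%.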